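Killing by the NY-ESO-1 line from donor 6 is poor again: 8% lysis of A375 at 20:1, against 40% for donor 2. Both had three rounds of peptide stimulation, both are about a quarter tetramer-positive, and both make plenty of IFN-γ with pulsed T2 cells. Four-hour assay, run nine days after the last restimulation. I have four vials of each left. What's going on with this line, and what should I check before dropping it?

My best bet is that donor 6's line has low avidity. Tetramer staining and heavily pulsed T2 cells both pick up T cells that miss the little peptide A375 presents naturally. Less likely are poor killing machinery or, if you used an analogue or longer peptide, specificity for something the tumor doesn't display.

Thaw one vial of each, rest overnight, and titrate native peptide on T2 cells in tenfold steps from 10 µM to 1 pM. Compare low-dose responses as a fraction of each line's maximum, as well as EC50s, since donor 2's killing could come from a sensitive minority that barely moves the midpoint. Alongside, repeat the killing with unpulsed A375 and A375 pulsed with 1 µM peptide. Include A2 blocking to confirm that donor 2's killing isn't NK activity or reactivity to other HLA alleles.

If donor 6 kills only pulsed A375 and needs much more peptide to start responding, it's avidity. Treating A375 with IFN-γ (100 U/mL, 48 hours) may help, but the better fix is to sort and expand tetramer-bright cells, or those expressing CD137 after overnight tumor contact.

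If it can't kill pulsed targets either, check CD107a, perforin and granzyme B, and try an overnight assay five or six days after restimulation.

I'd drop the line if it ignores native peptide or sorting yields nothing tumor-reactive. If you need this donor, restart from PBMC with 10 to 100 nM native peptide, since high doses favor low-avidity cells.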